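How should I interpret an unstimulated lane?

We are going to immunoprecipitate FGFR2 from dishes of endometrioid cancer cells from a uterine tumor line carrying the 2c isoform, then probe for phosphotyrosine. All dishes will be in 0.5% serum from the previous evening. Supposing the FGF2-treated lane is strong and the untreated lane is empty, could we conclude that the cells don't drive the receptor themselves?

No. Starvation can produce exactly that pattern in FGFR2c endometrial cancer cells whose receptor is highly phosphorylated during normal growth. Their FGF2 content falls too, which plausibly explains the empty lane, while the response to supplied ligand survives. Reports from different labs conflict, with some other cell types maintaining FGF signaling without serum, so find out which applies to yours.

Pair your 16-hour starved dishes with dishes left in 10% serum. For each, run lanes with and without 10 ng/mL FGF2, once with vehicle and once with 300 nM infigratinib. Use 30-minute treatments, all containing 5 µg/mL heparin sulphate, and quantify only the band intensity lost with inhibitor. Alongside, stain for endogenous FGF2 at both serum levels.

A full-serum band doesn't reveal the ligand's origin. Evidence for a loop would be its loss after verified FGF2 knockdown, relative to a non-targeting control, and its rescue by FGF2.

Report no detectable basal activity only if both media are negative and stimulation works. Keep starving if band and ligand both persist, and switch to 10% serum if starvation fades the band.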